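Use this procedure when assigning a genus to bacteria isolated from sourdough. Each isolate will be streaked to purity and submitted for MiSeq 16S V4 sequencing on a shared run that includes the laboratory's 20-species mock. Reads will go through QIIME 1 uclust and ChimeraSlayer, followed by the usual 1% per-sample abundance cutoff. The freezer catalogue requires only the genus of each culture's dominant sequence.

Illumina 16S reads clustered this way can produce many more OTUs than a mock has species, and cutting hard enough to hide them can remove true members. That matters when counting taxa or seeking scarce ones, and then calls for gentle filtering and often different software. Here only the dominant sequence of a pure culture is recorded, so discarding rare OTUs cannot alter the answer.

1. Run the existing workflow. Small spurious clusters will not displace the culture's main sequence, so there is no need to change software.

2. Apply the 1% cutoff as usual. It shortens the table, and the dominant OTU lies far above it. Replicate libraries for comparing cutoffs would add nothing to this identification.

3. Take the representative sequence of the largest OTU and search it against a curated 16S database, because reliable names depend on reliable references.

4. Read the match at genus level, since V4 often cannot separate close species, and enter that genus in the freezer catalogue.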